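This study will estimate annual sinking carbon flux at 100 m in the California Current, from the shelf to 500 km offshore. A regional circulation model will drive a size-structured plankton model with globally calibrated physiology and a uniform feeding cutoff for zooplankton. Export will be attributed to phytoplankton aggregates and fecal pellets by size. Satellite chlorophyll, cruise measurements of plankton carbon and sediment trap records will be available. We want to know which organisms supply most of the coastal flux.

Before computing export, we will compare modeled coastal carbon in each phytoplankton group with the cruise data. Sinking depends on which organisms hold the carbon, and chlorophyll cannot settle that. In a model of this current, sigmoid, fixed-threshold and size-dependent refuges all fit chlorophyll better than a plain Ivlev refuge, but only the last allows diatoms to dominate anywhere. Under the shared forms they are the least abundant group.

If our diatom biomass is roughly correct, the existing cutoff will stay. If it is too low, we will take these steps.

1. Each grazer will receive a threshold T = 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. We will not simply increase the uniform cutoff, because even 1 mmol C/m³ leaves diatoms last in that model.
2. We will define X = max(F − T, 0), with F the preference-weighted sum of prey. Maximum grazing will be scaled by X/(X + k)·(1 − exp(−ΛX)), with half-saturation constant k and Λ = 1 m³/mmol C. Only the saturation and refuge factors will be replaced.
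3. One otherwise identical rerun will show whether the benefit carries over to our configuration. If computing time is short, we will run both formulations in a coastal column supplied with upwelled nutrients.
4. We will assess diatoms, chlorophyll, the zooplankton-to-phytoplankton carbon ratio and zooplankton sizes against the matching control and observations.
5. If that ratio is too low, we will try a coefficient of 0.025, which raises it and favors slightly larger plankton. Otherwise we will retain 0.012, which seems nearer the few measured thresholds.

We expect fewer grazer classes, chiefly nano- and microzooplankton, and still none of the largest diatoms. Since large pellets and cells sink quickly, we will also check flux against the traps.

We will calculate export with the new thresholds if diatoms recover and these other checks are acceptable. If not, we will postpone the budget and investigate nutrient supply, growth and grazing rates, prey switching and mortality.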